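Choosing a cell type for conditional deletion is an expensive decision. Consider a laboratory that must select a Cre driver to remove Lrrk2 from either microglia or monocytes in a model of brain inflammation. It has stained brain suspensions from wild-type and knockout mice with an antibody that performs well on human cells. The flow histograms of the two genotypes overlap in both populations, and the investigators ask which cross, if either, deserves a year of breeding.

These histograms cannot rank the candidates, because two populations below a detection limit look alike even when their contents differ. Cultured mouse macrophages contain only about 20% of the human LRRK2 level. A sound antibody may therefore miss the native protein, as may its replacements.

Repeat the survey in animals with more antigen. Obtain BAC transgenics carrying unmutated mouse Lrrk2 under its own promoter (JAX 012466), whose macrophages approach human abundance, together with knockouts and several nontransgenic littermates. Establish transgenic-to-knockout separation in splenic myeloid cells first. In inflamed, perfused brain, divide CD11b-positive, Ly6G-negative cells into CD45-low microglia and CD45-high infiltrates, retaining both Ly6C subsets. From each transgenic median, subtract the corresponding knockout median obtained in parallel.

Expect clear signal in monocyte-enriched infiltrates and little in microglia. Such a pattern favors targeting monocytes, although it does not prove that microglia lack the protein. The evidence behind this expectation is slender, and overexpression may change cell behavior. Confirm native expression by immunoblotting sorted cells before breeding begins.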